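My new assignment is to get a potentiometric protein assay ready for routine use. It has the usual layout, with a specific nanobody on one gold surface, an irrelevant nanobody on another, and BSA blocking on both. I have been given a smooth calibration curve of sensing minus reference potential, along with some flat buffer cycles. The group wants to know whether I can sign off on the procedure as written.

First I need to pull that curve apart. If the reference climbs as protein is added, some of the apparent response belongs to the wrong electrode. Mere contact with protein can cause that despite BSA, with nothing left after washing, so flat buffer cycles are no reassurance. A climbing reference exaggerates a downward binding signal and shrinks an upward one.

I'll put spare references through all the analyte concentrations and analyte-free matrix. If they stay within blank noise, the preparation can stand.

Otherwise, I'll add an overnight incubation of all electrodes in 10 nM lysozyme in 1× PBS at 4 °C, rinse with PBS, and repeat the challenge. This isn't proven across surface chemistries, so I must see for myself that the reference settles and target binding survives. The sensing surface needs an unrelated-protein challenge as well.

I should also check the analyte's identity. Lysozyme may associate with acidic targets, and assays for egg or lysozyme itself would require another dilute protein blocker.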